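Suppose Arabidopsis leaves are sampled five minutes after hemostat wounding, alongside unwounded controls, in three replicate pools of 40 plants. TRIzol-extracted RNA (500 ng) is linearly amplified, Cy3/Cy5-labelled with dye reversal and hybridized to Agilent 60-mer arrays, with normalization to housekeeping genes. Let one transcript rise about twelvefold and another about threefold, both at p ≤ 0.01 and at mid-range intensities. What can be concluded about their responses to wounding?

My first question is whether five minutes is long enough for a real change. Wound signals such as calcium act within seconds, and polymerase moves at roughly one to a few kilobases per minute, so short transcripts can be completed in that time. A transcript that starts at a modest level could rise twelvefold. I can't tell from abundance alone how much comes from new synthesis and how much from slower decay, but either would be a response to wounding.

Next I consider whether amplification or labelling could manufacture the ratios. Amplification favours some sequences, but I am comparing each transcript with itself across samples, so that bias largely cancels. Dye reversal deals with gene-specific dye effects, and mid-range intensities make background and saturation unlikely explanations. Arrays can compress ratios, which would make these changes underestimates. For the ranking to reverse, the smaller response would need to be compressed about four times as much as the larger, which seems unlikely at these intensities.

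The housekeeping genes could mislead me if wounding changed their abundance. They would have to fall collectively to about a third of their starting level within five minutes to explain even the smaller rise. That is implausible for abundant, generally stable messages, especially when most of the sampled tissue remains intact. A shared normalization error would also leave the ratio between the two responses unchanged.

I conclude that both transcripts are rapidly wound-responsive, rising about twelvefold and threefold in the sampled leaves by five minutes. The first shows roughly four times the fold induction of the second at that moment. This does not tell me which is more abundant, which will peak higher or which matters more to the plant, and the fold changes are averages over damaged and undamaged cells.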